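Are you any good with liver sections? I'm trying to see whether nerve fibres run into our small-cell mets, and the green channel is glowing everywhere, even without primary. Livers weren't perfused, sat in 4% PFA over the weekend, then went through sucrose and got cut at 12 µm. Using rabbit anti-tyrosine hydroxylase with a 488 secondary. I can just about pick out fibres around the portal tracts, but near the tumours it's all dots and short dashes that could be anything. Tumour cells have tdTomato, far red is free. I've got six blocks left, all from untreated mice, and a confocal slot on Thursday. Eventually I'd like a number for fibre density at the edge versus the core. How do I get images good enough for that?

Yes. Move TH to far red and cut thicker sections. The green is autofluorescence from liver, blood and long fixation, and 12 µm sections chop winding fibres into dots and dashes.

Cut one block at 40 to 50 µm and stain free-floating. Block in 5% donkey serum with 0.3% Triton, incubate in primary at around 1:500 for 48 hours at 4°C, then use Alexa Fluor 647 secondary at 1:500 overnight. Include a no-primary control, with portal fibres as your positive control. If Thursday is too close, stain spare thin sections with 647. If background persists, try TrueBlack on one section, checking that tdTomato survives.

Take tiled stacks at 20x to 40x with roughly 1 µm steps and fixed settings. Record the empty green channel too, since anything bright in both green and far red is probably autofluorescence.

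Outline tumours using tdTomato, define the edge beforehand (say, the outer 100 µm) and trace fibres in Fiji's SNT. Report length per volume, excluding necrosis, scoring engulfed portal tracts separately and treating each mouse as one replicate. The cores may really be empty.

For future mice, perfuse and fix only overnight.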